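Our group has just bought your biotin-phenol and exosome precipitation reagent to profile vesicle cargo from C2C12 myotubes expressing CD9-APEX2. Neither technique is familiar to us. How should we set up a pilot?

Start with a small blot-based pilot showing that the myotubes label and the fusion reaches vesicles, then try labelling the vesicles themselves as a pellet. Adding the reagents to medium on the dish labels the cells but can leave the vesicles blank, possibly because they are so dilute. Check that APEX2 is on a cytoplasmic end of CD9, so it faces the cargo.

1. Differentiate cells in 2% horse serum for four to five days. Include parental cells, and omit peroxide from a matched CD9-APEX2 sample throughout.
2. Test activity in a six-well plate. Give 500 µM biotin-phenol for 30 minutes at 37 °C, then freshly diluted 1 mM hydrogen peroxide for one minute. Wash three times with fresh quencher (10 mM sodium ascorbate, 5 mM Trolox and 10 mM sodium azide in PBS).
3. Blot lysates with streptavidin-HRP, blocking in BSA because milk contains biotin. Expect a peroxide-dependent smear. Bands near 75 and 130 kDa in every lane are normal.
4. For vesicles, start with two or three 15 cm dishes per condition. Wash well and collect for 24 hours in serum-free medium, since serum proteins and vesicles co-precipitate. Use vesicle-depleted serum if the myotubes suffer.
5. Clear at 300 g for 10 minutes and 2,000 g for 20 minutes, concentrate about tenfold by ultrafiltration, then precipitate using the ratio and times on the reagent's instructions. Mark the tube, as the pellet may be invisible.
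6. Label and wash the intact pellet as in step 2, taking care not to dislodge it, then lyse in RIPA with quenchers. Labelling in PBS suspension may also work, but check it against a pellet. Stop a suspension with an equal volume of double-strength quencher, then remove free biotin-phenol by size exclusion or desalting, because it competes for streptavidin.
7. Blot for biotin, the fusion, ALIX or TSG101, and calnexin as a marker of cell contamination.

If you see a peroxide-dependent vesicle smear, scale up to triplicate streptavidin pulldowns, washing thoroughly because residual polymer interferes with mass spectrometry. If the fusion is faint, check for pellet loss and collect more medium. If it is strong but labels poorly, or the prep is dirty, purify by size exclusion before pelleting and labelling.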